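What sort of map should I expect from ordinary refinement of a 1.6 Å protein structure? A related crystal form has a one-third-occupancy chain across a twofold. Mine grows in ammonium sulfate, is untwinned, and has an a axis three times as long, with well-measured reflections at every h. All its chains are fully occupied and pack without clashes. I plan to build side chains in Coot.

Best answer: The related form raises the possibility of alternatives averaged into one place. That requires equivalent sites to hold different things in different cells. In that form they do, so the chain and its mate are superimposed, and building is easier in an artificial supercell whose missing reflections are calculated.

Your long repeat is real, however. You have measured the reflections that distinguish its successive sites, and each chain has its own fully occupied position. Expect separate density of normal strength, allowing for B factors. Build, refine and deposit in your measured cell as usual.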